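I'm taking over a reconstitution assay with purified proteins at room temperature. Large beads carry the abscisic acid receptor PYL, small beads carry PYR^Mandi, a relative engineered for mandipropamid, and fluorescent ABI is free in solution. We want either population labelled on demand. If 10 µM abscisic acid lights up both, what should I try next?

More blocking agent is tempting, but my negative beads rely on a response having been engineered away, and suppressed things often persist. Volunteers told to stop aiming in reaching experiments probably still aim slightly, inflating measures of unconscious learning. PYR^Mandi may similarly still answer its old ligand, and I'd waste days treating specific binding as stickiness.

In cells it does answer weakly to 5 µM of the ester ABA-AM, probably through residual affinity, even with PYL competing. That falls below 10% near 200 nM, and mandipropamid doesn't detectably activate PYL. Those doses needn't transfer to buffer. I'll test small beads alone, with and without abscisic acid, since stickiness shouldn't need ligand. If binding does, I'll titrate down until essentially only large beads light up.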